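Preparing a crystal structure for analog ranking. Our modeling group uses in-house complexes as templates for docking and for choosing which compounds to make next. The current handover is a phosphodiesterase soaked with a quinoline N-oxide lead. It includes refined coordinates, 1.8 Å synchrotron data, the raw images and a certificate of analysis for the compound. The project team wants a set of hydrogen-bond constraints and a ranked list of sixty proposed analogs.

Establish the position of the ligand's oxygen before deriving any constraint. Quinoline N-oxides can rearrange in the crystal, most likely to 2-quinolones, and the certificate covers only the bottle. A wrong template would pass its error to every analog.

1. Delete the ligand and nearby waters, then compute a simulated-annealing omit map. The delivered map is biased toward the isomer that was built.
2. Fix the ring's orientation from its shape and substituents, because a flipped pose could imitate a moved atom.
3. Identify the atom that bears the oxygen density. This step matters most, since good overall correlation can hide one misplaced atom. After N-oxide refinement, negative difference density on oxygen alone suggests loss. An accompanying positive peak 1.2–1.4 Å from an adjacent carbon suggests migration.
4. Where migration is plausible, run matched refinements with separate dictionaries, expecting N–O near 1.30 Å and lactam C=O near 1.24 Å. Compare local peaks, oxygen and ring B-factors, and hydrogen bonding, because R-free is too blunt. Include both species only if both oxygen sites have density.
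5. Compare early and late images where completeness permits. A change that grows with dose points to X-rays, but a constant picture could mean fast or earlier conversion. Examine unexposed drops by chromatography, since the isomers have equal masses. Radiation is only the inferred cause, and the frequency is unknown.
6. Have the supported species deposited with its own chemical definition, and record the soaked compound beside it so that later users know both. Retain the N-oxide if the oxygen is on nitrogen. Retain it with a stated caveat if the map cannot decide.
7. Only now choose constraints. If the crystal holds the quinolone, do not use its carbonyl or N–H contacts to rank N-oxides or explain the lead's potency. The compound supplied for assay has neither group.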